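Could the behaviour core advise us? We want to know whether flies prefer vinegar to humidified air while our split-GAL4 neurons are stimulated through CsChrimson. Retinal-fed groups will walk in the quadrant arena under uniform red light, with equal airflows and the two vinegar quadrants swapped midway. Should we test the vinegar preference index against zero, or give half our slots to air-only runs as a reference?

Testing against zero gives us pause, because without a matched dummy treatment, generic effects can be mistaken for specific ones. In lipid-defective yeast, spots of α-synuclein look distinctive until a harmless protein anchored to the same membrane makes them too. In our arena, the usual trap is that empty split-GAL4 flies can be drawn to red light, so that an index of zero conceals avoidance driven by the neurons.

For that to happen, though, some quadrants must be brighter than others. Yours are all lit alike, so a taste for red light cannot favour either pair. You are also asking only whether vinegar is preferred under these conditions, and swapping its position cancels any fixed preference for place.

Use all your slots for vinegar trials. Average the two arrangements to get one index per group, and test those values against zero.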